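An electrophysiologist would normally assume that a true proton current must reverse direction near the voltage that theory predicts. In very small tumour immune cells, though, electrical leak shifts the apparent reversal towards zero. Enforcing the expectation would probably discard many valid recordings, as any strict criterion can when real cases sometimes violate it.

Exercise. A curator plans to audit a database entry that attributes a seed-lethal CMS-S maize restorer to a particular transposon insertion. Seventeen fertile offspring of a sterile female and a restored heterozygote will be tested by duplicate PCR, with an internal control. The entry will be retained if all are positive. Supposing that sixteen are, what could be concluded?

Solution. The audit treats one mismatch as disproof, which is safe only if a correct entry could never produce one. The entry is like the valid recording, and universal presence is like the expected voltage. Here, however, the mismatch need not be a measurement error. Restorer mutations keep arising in CMS-S maize, and pollen selection brings them into the next generation. Deleting the entry could erase a correct assignment.

Sixteen positives support linkage and are compatible with causation, without proving it. The audit should allow a few absences from the outset and investigate them. Cross the confirmed noncarrier with a CMS-S heterozygous carrier. If roughly half the kernels are defective, it has an allelic restorer without the insertion, and the entry is in doubt. If kernels are normal, it has a different restorer, and the entry should stay.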